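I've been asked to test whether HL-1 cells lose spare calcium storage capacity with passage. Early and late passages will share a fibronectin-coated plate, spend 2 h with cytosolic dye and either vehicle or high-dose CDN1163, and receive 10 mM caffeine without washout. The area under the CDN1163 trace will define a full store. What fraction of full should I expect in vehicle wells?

My definition of "full" rests on one drug doing one thing. Yet the area under any pulse grows when the pulse drains more slowly, even if no more was released. A calibrator that affects drainage would give me a false ceiling.

With caffeine holding the release channels open, drainage is mostly through the Na⁺/Ca²⁺ exchanger. Under these conditions CDN1163 does raise the peak, but it also lengthens half-decay with dose, from roughly 3 s to 50 s. The exchanger may be responsible, though that is only inferred. Other SERCA activators stay at 3–5 s, so extra loading needn't bring a long tail.

I should therefore expect vehicle wells to look mostly empty, and I would be wrong to call the gap spare capacity. Even a passage difference could be a difference in clearance. Peak height is safer, although slow removal may lift that too, by an unknown amount.

I'll drop CDN1163 as the 100% mark and report peak minus baseline relative to each passage's own vehicle wells. I'll record 10 s of baseline, sample every second for three minutes, and measure half-decay in every well, giving a lower bound where the trace never falls halfway. Wells slower than twice vehicle get a provisional flag. Any claim about extra storage will need an activator or dose that raises the peak with near-vehicle decay.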